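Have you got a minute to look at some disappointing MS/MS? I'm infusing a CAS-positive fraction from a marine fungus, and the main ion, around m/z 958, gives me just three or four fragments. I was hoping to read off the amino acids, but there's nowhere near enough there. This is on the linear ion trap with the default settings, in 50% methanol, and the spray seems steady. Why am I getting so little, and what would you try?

Are your fragments at 846, 734 and 622? If so, my best bet is protonated desferrirhodin (958.47), an iron-free ferrichrome. It mainly sheds its three cis-anhydromevalonyl groups (112 each), so a sparse spectrum is normal. Its trans isomer, desferrirubin, gives a richer spectrum with a strong 828 from hydroxyornithine loss. A weak 828 can just be acyl plus water loss. Confirm with accurate mass and ideally a standard.

Otherwise, suspect an iron complex or sodium adduct. Both give few backbone fragments, and a ring must break twice to lose residues. The trap also excites only the precursor, so fragmentation often stops after the easiest losses.

I'd then try these in order:

1. Identify the ion. A peak at 956 with about 6% intensity indicates iron, with the protonated free ligand at 905. A partner at 936 suggests that 958 is sodiated.
2. If iron is present, remove it with excess 8-hydroxyquinoline overnight, wash with dichloromethane, and keep the aqueous layer. For sodium, desalt on C18. Infuse with 0.1% formic acid to favor protonation.
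3. Step the normalized collision energy from 20 to 50%, using an isolation width of about 2, and average for a minute.
4. Run MS3 and MS4 on each major fragment, including water losses. This is your best chance of reading residues from the protonated free ligand.
5. Lower activation Q from 0.25 to about 0.18. The default loses ions below roughly m/z 260, hiding small diagnostic fragments.

If you need more, borrow time on a Q-TOF or an Orbitrap with HCD, though desferrirhodin may stay sparse. Marfey's analysis after hydrolysis will give composition and configuration, with hydriodic acid hydrolysis recovering hydroxyornithine as ornithine.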